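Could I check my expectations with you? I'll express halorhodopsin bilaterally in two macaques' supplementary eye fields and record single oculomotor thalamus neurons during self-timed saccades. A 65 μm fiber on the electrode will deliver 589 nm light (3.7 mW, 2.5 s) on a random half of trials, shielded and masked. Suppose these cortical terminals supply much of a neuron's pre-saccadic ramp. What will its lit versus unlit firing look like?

I start from what halorhodopsin does in a terminal: it pumps chloride inward, hyperpolarizing the membrane and reducing spike-evoked release. The cortical cell bodies should keep firing, while the thalamic neuron loses some excitation. A power of 3.7 mW through 65 μm gives about 1,100 mW/mm² at the tip, ample nearby, although distant or poorly expressing terminals will escape.

I wonder whether light could change the saccades, and so change firing indirectly. To explain a substantially smaller ramp, it would have to shift timing or metrics considerably. This fiber affects a small fraction of a distributed, bilateral circuit, and masking removes the visual cue, so I expect little behavioral change. Comparing saccade-aligned trials with matched latencies would handle any small shift.

I also consider heating, which I roughly estimate at a few tenths of a degree to a degree near the tip. That could nudge firing, including baseline, but is unlikely to mimic or conceal the loss of a major input. Light at a site without opsin-bearing terminals would show its size.

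So, given that these terminals supply much of the ramp, I expect lit trials to show a shallower buildup and a lower pre-saccadic rate than unlit trials, with some ramp surviving. The gap should widen as the saccade approaches, because that is when the cortical drive is strongest. Baseline should change less, saccades should remain largely normal, and firing should recover after light offset, possibly with a brief rebound.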